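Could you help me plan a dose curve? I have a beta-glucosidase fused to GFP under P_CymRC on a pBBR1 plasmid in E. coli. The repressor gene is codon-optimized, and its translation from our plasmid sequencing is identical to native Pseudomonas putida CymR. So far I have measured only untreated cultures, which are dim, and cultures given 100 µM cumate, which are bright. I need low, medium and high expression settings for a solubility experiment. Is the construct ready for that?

Yes, go ahead with the plasmid you have. A P_CymRC circuit on pBBR1 can need rebuilding when it carries the evolved repressor CymR^AM, whose S110G and A171V substitutions raise uninduced expression and compress the useful dose range. Your protein matches native CymR, so it already has Ser110 and Ala171. Codon optimization does not alter those residues, and there is nothing to revert.

1. Split one starter culture into a solvent-only control and a cumate series from a few micromolar to about 200 µM. Keep the solvent concentration and induction time equal throughout.

2. Read fluorescence and OD600, including medium blanks. Calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600).

3. Plot expression against dose, adding higher doses if the curve is still climbing. Note the baseline, the plateau and the span between them separately.

4. Choose two well-separated doses on the rising portion and one at the plateau.

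Then run your solubility experiment at those settings. Include an uninduced sample on the western blot as a routine check, since dim cultures can still contain some protein.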